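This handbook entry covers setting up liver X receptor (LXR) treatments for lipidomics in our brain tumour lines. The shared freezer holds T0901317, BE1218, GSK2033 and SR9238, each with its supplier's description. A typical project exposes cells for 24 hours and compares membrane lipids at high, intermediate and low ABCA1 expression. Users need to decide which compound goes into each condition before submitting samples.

Assign each compound from its measured ABCA1 response in the line and medium you will use. The three biphenyl sulfones have all been called inverse agonists, yet BE1218 partially activates an astrocytoma ABCA1 reporter while GSK2033 and SR9238 suppress it. Pooling them could cancel real effects.

1. Run concentration-response curves with vehicle and T0901317, so that baseline and maximum come from your system. Start at or below 1 µM, because SR9238, XL041 and XL652 can give false nanoluciferase activation above that.
2. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. Plateaus near 100 indicate full agonists, lower positive plateaus indicate partial agonists, and negative values indicate suppressors.
3. Form groups from responses at the working concentration, since that is what your samples will receive. Leave differences within replicate error unranked.
4. Measure SRC1 coactivator recruitment to each isoform by TR-FRET as corroboration. LXRβ potency is the better guide to cellular ABCA1 potency, but take efficacy from cells, as a full recruiter may induce only partially.
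5. Retest non-recruiters against an agonist such as 3 µM 24-hydroxycholesterol, which separates antagonists from inactive compounds. Do not rely on corepressor assays alone, because SR9238 displaces corepressors as agonists do while suppressing transcription.
6. Check endogenous transcripts and viability, since reporter artefacts and cell loss can mimic regulation.
7. Record negative responders as suppressors. They may be antagonising endogenous sterols even in stripped serum, so inverse agonism remains unproven.
8. Consider other receptors before crediting LXR. T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.

The BE1218 assignment rests on limited tumour-line evidence and conflicts with earlier reports. Repeat the classification for primary cells, other promoters and animals. Assay hepatic lipogenesis separately, because LXRβ potency does not predict it reliably.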